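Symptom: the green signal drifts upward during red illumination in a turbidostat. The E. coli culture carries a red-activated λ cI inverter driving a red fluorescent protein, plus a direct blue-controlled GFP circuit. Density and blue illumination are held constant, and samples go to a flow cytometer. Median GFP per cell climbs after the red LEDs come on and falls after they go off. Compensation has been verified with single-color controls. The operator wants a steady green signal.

Likely cause: GFP may be recovering from suppression during the red-off periods. Those periods are when cI accumulates, and high cI can reduce expression from circuits never designed to respond to it. Looking for ribosome competition misleads here, because that predicts less GFP as the red protein appears.

Check: Mark each phase of the program as high cI (red off) or low cI (red on). Allow the signal to settle in each, subtract cellular autofluorescence, and divide median GFP in the low-cI phase by that in the high-cI phase. A ratio exceeding one fits suppression. Then run the program with the same sensor minus its inverter. Loss of the GFP swing implicates the inverter, although it cannot distinguish stray DNA binding from indirect physiological effects. The control is also not matched for protein load.

Remedy: Consider an inverter-free red circuit, allowing for reversed switching and a maximum that may be about sevenfold lower. Evidence for this interaction is narrow and not every pairing shows it, so verify the replacement in your own vessel.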